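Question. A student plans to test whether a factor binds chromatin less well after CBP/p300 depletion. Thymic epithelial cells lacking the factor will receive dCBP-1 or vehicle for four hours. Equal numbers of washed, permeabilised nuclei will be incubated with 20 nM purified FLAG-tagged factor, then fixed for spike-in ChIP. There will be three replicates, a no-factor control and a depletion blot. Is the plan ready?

Model answer. A broad perturbation is being judged through an introduced protein. Such designs can mislead when the treatment changes production of whatever is detected. With a doxycycline-inducible transgene, brief CBP/p300 degradation can raise expression, so surplus protein might obscure reduced binding. Spike-ins would miss this, and each arm would need its own inducer titration.

That problem requires the treated cells to synthesise the tagged protein. Here they never do. It is purified beforehand and supplied at 20 nM to both sets of nuclei, so the degrader cannot influence its production.

The plan is ready. The student should use the same concentration in both arms, normalise to the spike-in and compare enhancer signals directly, reading a reproducible decrease as weaker binding to the depleted chromatin.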